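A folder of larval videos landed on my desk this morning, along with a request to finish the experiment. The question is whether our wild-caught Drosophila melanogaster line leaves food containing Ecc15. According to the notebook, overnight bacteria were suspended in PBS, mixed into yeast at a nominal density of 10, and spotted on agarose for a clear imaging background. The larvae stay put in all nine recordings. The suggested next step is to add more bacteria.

Overnight Ecc15 cells are in stationary phase, and they apparently become aversive only after receiving fresh nutrients. Yeast paste does not suffice, so the plate matters. On agarose I would expect even a heavy dose to fail, and nine matching videos cannot tell me that a cue was ever there.

My first change will be to let each 100 µL patch sit on LB agar for 30 minutes. That wait works, though the minimum is unknown. I will spot the same batch on agarose for comparison.

Dose comes second. Nominal density is suspension OD times suspension volume divided by yeast volume, so 100 µL at OD600 200 in 500 µL of yeast gives 40. I will pilot 10, 20 and 40, expecting 10 to act more slowly.

I need at least 40 rinsed second instars per dish, darkness, and repeated counts over 2.5 hours or more, in triplicate across three experiments. My LB controls will be clean yeast plus heat-killed Ecc15 and harmless E. coli at equal density. I will also run our standard fly stock before calling the wild line unresponsive.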